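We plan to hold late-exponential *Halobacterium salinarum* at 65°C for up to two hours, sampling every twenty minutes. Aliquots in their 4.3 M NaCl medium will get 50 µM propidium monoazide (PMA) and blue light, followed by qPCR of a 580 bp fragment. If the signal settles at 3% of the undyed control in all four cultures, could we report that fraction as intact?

Your measurement relies on an added chemical passing through an outer covering. When passage is poor, some material never reacts and seems resistant, in every replicate alike. Coarse cellulose, for example, yields too little sugar under an acid treatment that suits fine powder, probably because acid soaks in slowly.

Your covering is the protein S-layer, which apparently slows PMA entry even into dead cells. Brine also weakens the dye. Completely killed cells can give about 3% in such brine, so you could be reporting survivors that don't exist.

Disaggregate that layer first. Gently resuspend the cells in 2 M NaCl, 25 mM KCl and 15% sucrose, which they tolerate, and go no lower in salt. Add EDTA to 5 mM, and after ten minutes confirm that live rods have rounded before adding PMA. Keep your long fragment: with EDTA it gives over ten cycles of suppression, whereas dropping EDTA gives six and using 100 bp gives three. Believe a 3% plateau only if killed controls fall below 0.1% while live controls keep their signal.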